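How can something be present and still fail the test for it?

Repairing the catalytic site of an inactive relative of the protease cathepsin B can restore protein cutting. Yet the usual probe may not label it, possibly because other substitutions alter binding or the enzyme digests itself.

Likewise, a drug can deplete the parasite Theileria inside white blood cells while those cells keep multiplying, perhaps sustained by the parasites that remain. A screen for arrested host growth discards it. Both tests demand a second event that need not accompany the first.

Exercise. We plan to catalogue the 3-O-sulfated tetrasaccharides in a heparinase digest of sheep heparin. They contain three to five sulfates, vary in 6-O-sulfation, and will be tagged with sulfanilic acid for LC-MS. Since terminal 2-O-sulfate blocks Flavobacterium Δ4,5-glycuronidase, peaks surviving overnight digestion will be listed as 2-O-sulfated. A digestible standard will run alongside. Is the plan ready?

Solution. One structure is recognised here only if a reaction succeeds, so anything else that stops the reaction hides it. A free 2-OH corresponds to the revived protease or the depleted parasite, and cleavage to labelling or growth arrest. The standard shows only that the enzyme works on the standard. We should suspect that the catalogue will contain too many 2-O-sulfates.

In bovine heparin, such tetrasaccharides often resist despite a free 2-OH, probably in part because the enzyme prefers a 6-O-sulfated neighbouring glucosamine. Resistance cannot establish 2-O-sulfation, so the sheep peaks need a direct check.

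Reserve some untagged digest. Treat 100 µL of tagged digest, diluted fourfold in 5 mM sodium phosphate, pH 7.0, with 20 milliunits of Δ4,5 2-O-sulfatase for 24 hours at room temperature. Against an untreated aliquot, a 2-O-sulfated peak should yield a product 79.96 Da lighter at a different retention time. Accept the assignment if the untagged compound's maximum near 232 nm also lies about 2 nm below that of a free 2-OH reference.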